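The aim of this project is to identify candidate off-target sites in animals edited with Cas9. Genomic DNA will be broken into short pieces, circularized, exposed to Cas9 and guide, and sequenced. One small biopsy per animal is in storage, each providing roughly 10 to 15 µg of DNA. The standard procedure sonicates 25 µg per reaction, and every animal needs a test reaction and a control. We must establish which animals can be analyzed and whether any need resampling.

The reads in this assay come from circles reopened by Cas9, and only fragments with adapters ligated at both ends survive to become circles. Ligation losses are therefore squared. Sonication nominally converts about 1% of input and sometimes far less, possibly through end damage, while enzymatic fragmentation can convert several percent. Applying the standard input requirement could thus exclude usable biopsies.

We will pilot enzymatic fragmentation before resampling any animal. A time course on spare, identically extracted DNA in EDTA-free buffer will set the digestion time for 300 bp fragments. We will then take 4 µg through fragmentation, end repair, A-tailing, stem-loop adapter ligation and exonuclease selection. Treatment with USER and polynucleotide kinase, circularization at 5 ng/µL and Plasmid-Safe digestion will follow.

Recovery is defined as circle mass over input mass. Each animal requires 500 ng divided by recovery, and only those with less DNA will be resampled.

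Support for the higher yield is sparse, and equal detection sensitivity has not been established. We will rely on our measured recovery and verify candidates by amplicon sequencing against wild-type controls.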